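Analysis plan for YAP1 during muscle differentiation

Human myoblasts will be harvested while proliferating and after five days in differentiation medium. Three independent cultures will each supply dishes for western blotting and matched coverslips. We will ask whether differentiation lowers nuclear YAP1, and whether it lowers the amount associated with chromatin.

Localization will be measured by ordinary fractionation and checked against immunofluorescence, because YAP1 washout varies unexplainedly between labs. For chromatin measurements, or if visibly nuclear YAP1 blots as soluble, intact cells will be crosslinked with 1 mM DSP in PBS for 30 minutes and quenched with Tris. Extraction with 6 M guanidine should then remove most background while retaining chromatin-linked YAP1. PBS-washed pellets will be sonicated in LDS buffer with DTT, heated at 70°C for 10 minutes, and blotted at equal cell equivalents. No-DSP controls and actin depletion will test performance in our hands.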